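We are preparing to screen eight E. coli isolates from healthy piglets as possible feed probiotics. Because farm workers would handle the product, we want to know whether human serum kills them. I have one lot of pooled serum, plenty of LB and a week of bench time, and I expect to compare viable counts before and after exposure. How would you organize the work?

Plan on eighteen cultures, with your eight isolates and E. coli Nissle 1917 each grown in two media. An LB-only screen could pass a resistant strain. Nissle itself is readily killed after LB, whereas after M9 glucose its numbers in human serum climb dozens of times over. Whether a piglet isolate does this depends on the strain.

On the first day, inoculate LB and M9 supplemented with 0.5% glucose and 1 mM thiamine, and shake for 24 hours at 37 °C. On the second, wash in PBS, adjust to 2 × 10⁷ cells/mL and combine 25 µL with 75 µL of serum. Plate immediately and after three hours of standing at 37 °C.

On the third day, calculate the fold change in colonies, including increases. Nissle should fall after LB and rise after M9. If it doesn't, examine the serum activity, inoculum and medium, and use the rest of the week to repeat. Then flag every isolate that survives from either medium, and advance those killed from both.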